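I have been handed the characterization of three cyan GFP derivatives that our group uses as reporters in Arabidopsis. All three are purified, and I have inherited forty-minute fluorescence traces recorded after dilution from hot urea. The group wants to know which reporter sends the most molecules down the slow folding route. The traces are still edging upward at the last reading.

A signal still rising at forty minutes is on the timescale of chromophore oxidation. Nobody reduced these samples, but purified stocks can apparently carry immature protein that matures after refolding. In GFP, this typically gives 10–20% of recovery at about 0.02 min⁻¹. If I count it as slow folding, I could end up ranking the reporters by their immature content.

I therefore need a maturation rate for each one. I will denature it with 5 mM dithionite, dilute into aerated buffer without dithionite and fit a single exponential to obtain kmat. I will also rerun the ordinary refolding, recording both experiments for about five maturation half-times beside a native bleaching control.

Then I will fit three rising exponentials with the slowest rate free, keeping the third only if the data support it. Where that rate matches kmat, I will set its amplitude aside and rank by A2/(A1 + A2), using the fast and middle amplitudes. A mismatch would send me looking for aggregates or trapped intermediates. Matching rates are indirect evidence, so I should also see whether the tail disappears without oxygen.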